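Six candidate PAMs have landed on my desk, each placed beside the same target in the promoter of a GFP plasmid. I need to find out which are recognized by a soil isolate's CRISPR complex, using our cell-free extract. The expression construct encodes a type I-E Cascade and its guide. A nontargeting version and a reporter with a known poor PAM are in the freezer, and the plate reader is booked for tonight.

The customary approach is to make the effector for a few hours and then supply the reporter. Its flaw is that it can erase repression by type III-A Csm complexes, making good systems seem inactive. For one of those, I would begin with all plasmids together and include guides early in the transcript.

My construct encodes type I-E Cascade, though. It occupies the DNA and obstructs transcription, and expressing it in advance deepens repression. The concern about Csm gives me no reason to alter this assay, and the promoter target can stay where it is.

I will therefore express Cascade and its guide for three hours, add each reporter, and read overnight at 29°C. Every reporter gets a matching nontargeting reaction on the same schedule. I will remove the background of mix alone from both endpoints and take the ratio of targeting to nontargeting.

The known poor PAM goes on the plate too. Extra assembly time can produce modest repression even at a weak site, so I will judge the six candidates against that control across three independent experiments.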